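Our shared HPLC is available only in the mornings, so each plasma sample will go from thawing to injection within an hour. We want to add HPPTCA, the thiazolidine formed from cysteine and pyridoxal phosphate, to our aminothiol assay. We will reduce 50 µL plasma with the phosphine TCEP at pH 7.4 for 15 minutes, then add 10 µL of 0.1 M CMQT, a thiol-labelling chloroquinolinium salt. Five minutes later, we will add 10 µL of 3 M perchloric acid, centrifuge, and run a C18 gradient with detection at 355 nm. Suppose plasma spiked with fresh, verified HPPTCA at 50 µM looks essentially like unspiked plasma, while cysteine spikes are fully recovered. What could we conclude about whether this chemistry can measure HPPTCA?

An unchanged trace at 355 nm would mean that the spike produced no extra resolved, absorbing material by the time of injection. How far is that from saying it never could? Cysteine recovery shows that labelling and detection work for a free thiol. The sulfur in HPPTCA is tied up in a ring, and TCEP, a disulfide reductant, does not directly open it.

Could the reagent run out? Ten microlitres of 0.1 M CMQT supplies 1,000 nanomoles, against 2.5 nanomoles of spike and some tens of nanomoles of plasma thiol. With cysteine fully recovered, I can dismiss that.

Could HPPTCA simply fall apart and be counted as cysteine? Complete conversion would add 50 µM to a background of roughly 250 µM. A working assay should see a 20 percent rise, so unchanged cysteine argues against extensive conversion. Might a product be hidden or lost with the protein? That is possible, but a strongly absorbing label at this concentration should enlarge any analyte peak it overlaps, and a small polar compound should largely stay in the supernatant.

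What about time? Five minutes suits a free thiolate, whereas HPPTCA must either open first or react through a less reactive site. If that had a half-time of five hours, five minutes would convert about one percent, or 0.5 µM, which is easily missed. Nor can I assume that acid freezes everything. It suppresses ordinary thiol labelling, but it also changes ring opening and hydrolysis, and excess CMQT remains in the vial. A signal could develop over hours of standing, and this schedule would never reveal it.

I would conclude only that HPPTCA is undetected under this timing. Slow product formation is a substantial risk, though I am unsure which step would limit it. Before rejecting the chemistry, I would run one time course on spiked plasma, unspiked plasma and aqueous standard, extending the holds before and after acidification separately through the next morning, and watching both cysteine and any new peak.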